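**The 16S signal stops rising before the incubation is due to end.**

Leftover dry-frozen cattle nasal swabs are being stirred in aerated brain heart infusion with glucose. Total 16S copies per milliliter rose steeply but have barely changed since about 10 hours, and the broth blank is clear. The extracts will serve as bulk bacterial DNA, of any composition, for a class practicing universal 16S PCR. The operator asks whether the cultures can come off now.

The usual response is to harvest once total growth levels off. Its weakness is that the total follows the most abundant organisms and can hide a late-growing target. *Histophilus somni*, for instance, can increase in this broth despite its reputed need for CO₂ and supplements, and may not peak until about 14 hours. Detecting it calls for timing the harvest from its own qPCR curve in known-positive swabs.

This preparation has no target species. Any bacterial DNA will serve the class, so total 16S measures exactly what is wanted, and its plateau is the right signal to stop.

Take the cultures off now. Pellet 1 mL portions, discard the supernatant and extract the DNA by the normal procedure. Measure the yield, then confirm that a diluted portion amplifies with the class primers while an extraction blank gives no band. Freeze the DNA in aliquots. If more is needed, pellet more of the broth, because further incubation will add little. There is no need for species-specific assays or another time course.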